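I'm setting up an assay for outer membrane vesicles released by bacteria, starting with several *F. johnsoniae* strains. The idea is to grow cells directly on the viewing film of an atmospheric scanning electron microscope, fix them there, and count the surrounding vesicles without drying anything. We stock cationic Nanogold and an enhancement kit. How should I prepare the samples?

The usual preparation is to label with gold, enhance and image, but it leaves released vesicles indistinct while making cells look crisp. To get countable vesicles, add the entire modified NCMIR counterstain.

Work in a fume hood at room temperature, rinsing with double-distilled water between treatments. Fix for 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4. Label for 20 minutes with 6 µM cationic 1.4 nm Nanogold, and enhance for 10.

Next, wash with 0.15 M cacodylate plus 2 mM calcium chloride, pH 7.4. Stain for 20 minutes in that buffer containing 2% osmium tetroxide and 1.5% potassium ferricyanide. Continue with 20 minutes of filtered 1% thiocarbohydrazide and 30 minutes of 2% aqueous osmium tetroxide. Move to 4 °C for a night in 2% uranyl acetate, then finish with 2 minutes of 0.4% lead citrate. Image in glucose solution.

On your first run, prepare a vesicle-rich strain both ways and stain some uninoculated medium. If vesicles emerge only with counterstain and the medium is clean, adopt the full sequence for every count.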